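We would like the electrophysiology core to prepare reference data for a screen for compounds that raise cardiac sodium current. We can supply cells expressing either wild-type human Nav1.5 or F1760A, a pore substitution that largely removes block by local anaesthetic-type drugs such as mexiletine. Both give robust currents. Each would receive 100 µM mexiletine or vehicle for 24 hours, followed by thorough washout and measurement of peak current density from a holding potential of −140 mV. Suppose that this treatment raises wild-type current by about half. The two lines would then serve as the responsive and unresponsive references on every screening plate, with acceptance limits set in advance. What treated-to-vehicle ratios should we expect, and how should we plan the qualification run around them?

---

The tempting figures are 1.5 for wild type and 1.0 for F1760A. The second assumes that mexiletine raises current through the same interaction by which it blocks the pore. Do I have evidence for that? Wild type would rise just the same if the drug acted through another site, or on the cell's trafficking or degradation machinery.

First I should check whether the rise could be a recording effect. Holding at −140 mV should restore nearly all channel availability, so a shift in inactivation is a poor explanation. Residual drug would depress wild-type current, and thorough washout makes that unlikely anyway. Both lines have robust currents, so I have no reason to expect special rescue of a badly folded mutant. More functional channels at the surface seems the best reading.

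Would F1760A prevent that? It could, if occupancy of the usual site stabilises newly made channels. But as I understand this residue, it matters most for high-affinity block of open and inactivated channels, and weaker interactions survive its loss. Losing block therefore need not mean losing binding. Mexiletine is also a membrane-permeant weak base, and a full day at 100 µM gives it ample opportunity to accumulate in acidic compartments and alter protein turnover. Neither route requires that phenylalanine.

An acute block test would only confirm the property we already know about. Nothing supplied shows that the mutant is unresponsive to prolonged exposure, and limits centred on 1.0 could therefore reject perfectly good plates.

My working prediction is about 1.5 for wild type and a substantial rise for F1760A too, perhaps 1.3 to 1.5. I hold that as somewhat more likely than a flat response. I would run both lines with drug and vehicle side by side, across several independent cultures, as a test of whether the mutant responds, and fix acceptance limits only afterwards. The screen should be planned around mexiletine-treated and vehicle-treated wild type as its positive and negative references, with F1760A admitted only if its ratio proves tightly centred on one.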